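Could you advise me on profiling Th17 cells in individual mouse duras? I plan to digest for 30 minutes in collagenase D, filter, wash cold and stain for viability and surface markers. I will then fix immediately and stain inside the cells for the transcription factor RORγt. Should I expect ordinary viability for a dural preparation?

You are assessing cells just after rough treatment, which can make healthy populations look frail. Some yeast mutants, for instance, die in the saline used to dilute them for counting, probably through osmotic shock. In dura, the concern arises with cytokine staining: digested cells reportedly survive the subsequent stimulation poorly, probably because they are already stressed, so that assay is best done by stimulating the tissue whole.

That loss requires hours of stimulation after dissociation. RORγt staining needs none, and your cells go directly from cold staining into fixative. Expect the usual viability of a fresh digest. Go straight to digestion as planned, and gate on live CD4 T cells.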